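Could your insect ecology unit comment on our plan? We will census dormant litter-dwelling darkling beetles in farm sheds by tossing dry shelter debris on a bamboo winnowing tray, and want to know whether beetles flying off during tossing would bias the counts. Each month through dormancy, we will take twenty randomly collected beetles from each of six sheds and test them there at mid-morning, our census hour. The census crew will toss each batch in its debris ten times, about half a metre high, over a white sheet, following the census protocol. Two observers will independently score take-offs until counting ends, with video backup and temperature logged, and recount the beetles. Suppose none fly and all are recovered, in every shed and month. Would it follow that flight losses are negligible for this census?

A result of no flights is only useful if the test gave the beetles the same chance to fly as the census would, so I am looking for differences between the two. Temperature is the obvious candidate, since beetles that are immobile in a cool room may fly in a warm shed. Here they are tested in their own sheds at the census hour, with temperature logged, so that concern falls away.

Dormancy could also become shallower as the season advances, with flight muscles recovering before dispersal. A single early trial would miss that, but monthly tests throughout dormancy cover the period being counted. The conclusion would not extend to active beetles, and you are not asking it to.

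Might collection make them feign death and so suppress flight? It might, but the census also disturbs them when debris is scooped onto the tray, and the same crew then applies the same tossing in the same material. Any such response is largely part of the procedure being tested. Random collection across six sheds also limits the risk of choosing unusually sluggish animals. Observation continues until counting ends, so delayed take-offs would be caught.

Observers could overlook a small beetle leaving amid the dust, or confuse a fall with a flight. The sheet and video help, but the recount is the strongest safeguard, because recovering every beetle shows directly that none was lost. Zero events cannot prove that flight never happens, of course. With 120 beetles a month, the rough upper 95 percent limit is 2.5 percent, and pooling several months brings it below about one percent, assuming beetles respond more or less independently.

Given that outcome, I would be fairly confident that the risk of meaningful bias from flight is negligible for these sheds, at this hour, during dormancy. The test reproduces the census closely and measures the loss directly, so I would accept that reading and go ahead as planned.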